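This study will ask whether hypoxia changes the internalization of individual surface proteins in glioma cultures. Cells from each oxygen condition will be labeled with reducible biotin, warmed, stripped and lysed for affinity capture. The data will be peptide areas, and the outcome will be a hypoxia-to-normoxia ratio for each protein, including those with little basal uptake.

Raw ratios would count unstripped surface biotin as endocytosis, distorting low-uptake proteins most. Because laboratories differ in this residual, we will measure ours in never-warmed, stripped cells and compare it with the gain on warming.

If it is appreciable, we will mask intact cells with free streptavidin and wash extensively before lysis. Masking is effective in HeLa, and we will verify lower background with preserved net uptake in our cultures. Regardless, each condition's identically processed, never-warmed peptide areas will be subtracted before any ratio is calculated.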